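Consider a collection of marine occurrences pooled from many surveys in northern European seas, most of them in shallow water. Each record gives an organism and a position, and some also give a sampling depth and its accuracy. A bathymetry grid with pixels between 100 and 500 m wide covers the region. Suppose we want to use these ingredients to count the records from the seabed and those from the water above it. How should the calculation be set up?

Start from where the numbers originate. A record's depth, d, refers to one sampling event and has a reported accuracy, a. The grid depth, g, is a single value for a whole pixel. Take both depths as positive downwards.

The true bottom varies within the pixel, so a correct sample from a hollow can have d greater than g. An error in the depth, position or grid can produce the same inequality. It follows that a mismatch cannot identify a wrong record, and that deleting mismatches can remove valid ones.

The size of the effect cannot be derived from this geometry. In pooled data from these seas, it is about half of the records with a depth, apparently even after allowing for accuracy. One possible reason is that bottom samples sit right at the cutoff, although a processing artefact could also explain it.

Now construct the checks. First, exclude records with d greater than 500 m whose positions are on the shallow side of the 500 m contour. No record with a smaller d can fail, and very few are rejected. This result says little about the local comparison.

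Second, calculate d − g for each remaining record:

- If d − g is less than −a, label it planktonic.
- If d − g lies between −a and a, label it benthic.
- If d − g exceeds a, label it below the seafloor.

Because the third class may contain valid samples, keep it flagged in the dataset while withholding it from the habitat counts. Because the checks test different things, report their losses separately.

Finally, results differ between labs, so estimate your own loss. In a random sample of records with depths, compute (count before − count after) / count before for the pixel filter, once for known bottom dwellers and once for other taxa. If either fraction is large, treat the filter as a major change to the dataset and report it with the habitat counts.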